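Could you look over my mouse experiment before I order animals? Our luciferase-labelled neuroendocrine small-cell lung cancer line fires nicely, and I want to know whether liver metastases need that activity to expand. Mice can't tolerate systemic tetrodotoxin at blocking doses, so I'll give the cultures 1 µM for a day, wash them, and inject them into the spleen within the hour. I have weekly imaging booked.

Change the design so that inhibition continues inside the mouse. Cells released from a day of block can rebound and produce more liver tumour than controls. Injecting quickly probably just moves that rebound into the animal.

1. Express the ligand-gated chloride channel PSAM4-GlyR in your line. Confirm that its ligand, uPSEM817, suppresses firing, since this depends on the chloride gradient.
2. Set up four groups: cells with or without the channel, each with ligand or vehicle.
3. Give 0.3 mg/kg intraperitoneally, five days a week, starting three days after injection. That tests expansion. To study seeding, you would inhibit from injection onward.
4. Withdraw the ligand in culture and follow phospho-CREB and calcium activity. Shorten the dosing gaps if either overshoots.
5. Track liver luminescence and survival to humane endpoints.

If the ligand slows only the channel-bearing tumours, you can conclude that firing supports their growth. Animal evidence for this approach is still thin, so estimate the effect in a pilot before placing the full order.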